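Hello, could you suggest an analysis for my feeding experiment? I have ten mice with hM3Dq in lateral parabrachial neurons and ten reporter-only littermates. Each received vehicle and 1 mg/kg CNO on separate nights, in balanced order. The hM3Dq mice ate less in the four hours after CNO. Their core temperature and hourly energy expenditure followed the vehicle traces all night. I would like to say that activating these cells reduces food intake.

The standard analysis compares intake after CNO and vehicle, and it can mislead when strong activation makes mice torpid, since cold, metabolically suppressed animals eat little. Your mice maintained both temperature and hourly expenditure, so that explanation does not apply, and you can keep your dose.

Fit four-hour intake with group, treatment and their interaction, including mouse as a random effect. The interaction tests whether CNO affects hM3Dq mice more than controls. If it does, report that activation reduces intake, giving the dose, effect size and confidence interval alongside both physiological traces.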